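Seeing a mutant lamin at the nuclear rim, I might hastily decide that it assembles properly into the meshwork there. But many lamins also have a lipid anchor, which can hold them in place even when assembly is poor.

Mice offer the same trap. A poorly coordinated animal can crawl along a beam as quickly as a healthy one walks, and the stopwatch misses the deficit. Both measurements accept a substitute for the process being tested.

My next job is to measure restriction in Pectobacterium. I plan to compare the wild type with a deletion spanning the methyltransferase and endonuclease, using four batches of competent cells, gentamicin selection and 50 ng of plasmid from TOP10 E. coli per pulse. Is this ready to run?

Not yet, since my colony count is as blind as that stopwatch. Without the methyltransferase, a repressed nuclease may come on and cut plasmid bearing E. coli's methyl marks. That would be my mutant's crawl, and I would underestimate restriction.

I can't assume that other barriers cancel. Whereas the lamin's anchor must be removed, my substitute can simply be kept repressed, so I'll measure restriction as the efficiency of an endonuclease-only mutant over that of the wild type. I'll also give the full deletion plasmid from itself, the wild type and E. coli, with the methyltransferase restored or with empty vector. A replacement barrier should spare the deletion's own plasmid, and restoration should improve only the other two.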